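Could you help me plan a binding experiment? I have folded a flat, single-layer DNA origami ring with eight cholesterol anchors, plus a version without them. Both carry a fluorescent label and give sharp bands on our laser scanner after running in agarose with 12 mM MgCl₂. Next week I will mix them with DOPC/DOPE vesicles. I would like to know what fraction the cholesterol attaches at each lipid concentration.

Take magnesium out of the rings, vesicles, gel and tank. It bridges DNA to zwitterionic headgroups, so your current conditions could credit cholesterol with binding it did not cause. Salting the incubation is unreliable because sodium disperses in the wells while magnesium enters from the running buffer.

Exchange both rings into 50 mM HEPES, 500 mM NaCl, pH 7.6, using five 400 µL washes in a prerinsed 100 kDa filter (1,500 × g, about two minutes each). This much salt can keep them folded, which you should confirm by microscopy. Make your vesicles in that buffer too.

Start with 2–5 nM rings and 0–500 µM lipid for an hour at room temperature. Cast and run 1.5% agarose in magnesium-free 0.5× TAE, at 65 V for 90 minutes in ice water. From your scans, calculate the bound fraction as 1 − I/I₀, using free-band intensities with lipid (I) and without (I₀).

Experience differs between labs, so check that your plain ring stays unshifted at 500 µM lipid while the anchored band shifts progressively.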